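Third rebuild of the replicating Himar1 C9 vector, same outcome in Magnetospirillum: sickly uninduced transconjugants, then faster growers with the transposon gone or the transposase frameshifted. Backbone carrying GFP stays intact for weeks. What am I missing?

Your transposase is almost certainly being expressed without induction. C9 is hyperactive, and on a replicating plasmid even a little leak keeps cutting the vector and mutagenising the chromosome. Cells that lose the transposon or break the enzyme then take over. The stable GFP version argues against a backbone problem, so rebuilding the same design will select the same escapes.

I would move to suicide delivery, using an R6K vector from a pir-positive, DAP-requiring donor such as WM3064, with the transposase outside the inverted repeats. Expression is then transient, so you can keep C9, and you build the library by pooling independent matings. Check a few dozen colonies for backbone loss.

If conjugation is too inefficient for that, weaken the enzyme and tighten the replicating version. Revert C9's Q131R and keep E137K, which roughly halves activity so that leak does less damage. Put a strong terminator upstream of the promoter, point neighbouring promoters away from the transposase, add a theophylline riboswitch or weaken its ribosome binding site, and make sure the repressor is well expressed. Stability depends on the host and is uncertain in Magnetospirillum, so passage the new strain beside your GFP control for as long as a library takes, dropping to wild-type Himar1 if it still declines. For the library, induce several fresh transconjugants with minimal passaging.

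Before cloning, sequence plasmid from the actual donor culture, since damage can begin in E. coli, and run junction PCR on early uninduced transconjugants. Chromosomal junctions confirm leak. A catalytically dead transposase in the same vector is the best follow-up: healthy cells implicate transposase activity, whereas continued sickness points to protein burden or the cargo. Pick the small colonies, because the large ones are probably already escapes.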